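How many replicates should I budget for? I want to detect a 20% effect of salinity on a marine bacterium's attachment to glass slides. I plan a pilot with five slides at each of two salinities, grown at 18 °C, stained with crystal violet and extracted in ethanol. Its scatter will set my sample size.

**Reply.** Your calculation assumes that both conditions yield their signal equally readily. If they don't, replication only sharpens a biased estimate. Crab hormone organs, for instance, tear more easily around molting, so incomplete dissection can masquerade as hormone release however many crabs are used.

Salinity might similarly change how much dye stays on your slides. I can't say which way, but it could cancel the effect you're seeking.

Ethanol's recovery varies with treatment in other biofilms, even with precise readings. In the pilot, therefore, follow it with an equal volume of 10% acetic acid on every slide for an hour. Read both extracts at 570 nm, convert them to dye mass using standards in each solvent, and calculate your sample size from the totals.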